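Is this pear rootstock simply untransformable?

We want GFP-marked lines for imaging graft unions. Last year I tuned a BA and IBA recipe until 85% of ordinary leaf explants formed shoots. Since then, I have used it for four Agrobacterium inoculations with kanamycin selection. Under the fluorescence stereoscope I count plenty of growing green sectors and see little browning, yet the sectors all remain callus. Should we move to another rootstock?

It is too soon to give up. Your 85% describes tissue that faced neither bacteria nor kanamycin, and it may say little about the hormones your transformed cells need.

Rebuild the recipe using inoculated leaves on selection. Compare IBA with another auxin, such as IAA, since related auxins are not interchangeable and changing the dose alone may never produce shoots. Try each at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L against several BA levels around your present one. Include the old recipe, and check that kanamycin suppresses uninoculated leaves. Leave every group on its assigned hormones from preculture until shoots form, with no return to the old medium.

Score independent fluorescent shoots divided by leaves inoculated. At success rate p, you need about 3/p explants for a 95% chance of at least one, which means 300 per treatment at 1%. Divide these among plates and inoculation days.

The case for IAA comes from limited grapevine evidence, so only this comparison can tell you which auxin and dose suit pear.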